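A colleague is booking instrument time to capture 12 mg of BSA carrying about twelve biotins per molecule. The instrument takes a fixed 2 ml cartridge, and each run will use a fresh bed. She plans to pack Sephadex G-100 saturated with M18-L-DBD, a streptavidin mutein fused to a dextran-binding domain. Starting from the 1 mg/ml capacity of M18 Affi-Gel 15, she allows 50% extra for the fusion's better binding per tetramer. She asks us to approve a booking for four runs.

The 50% bonus is per tetramer, yet the schedule applies it per millilitre. That works only if both gels carry equal amounts of ligand. Saturated Sephadex carries about 5 nmol/ml, a third of the Affi-Gel figure if amine coupling is complete. The bonus itself rests on that same assumption.

Multiply density by BSA bound per tetramer, then by 66 kDa, and divide by 1,000. The fusion gives 5 × 1.5 × 66 ÷ 1,000, or about 0.5 mg/ml. Affi-Gel gives 15 × 1 × 66 ÷ 1,000, or about 1 mg/ml. Her cartridge would therefore hold at most 1 mg, and four runs would leave at least two thirds of the batch uncaptured.

The booking also needs headroom. Loading to three quarters of capacity means 0.75 mg per run on the fusion resin, requiring sixteen runs, or 1.5 mg per run on Affi-Gel, requiring eight.

Because the cartridge cannot grow, she should amine-couple M18 at 1 mg per ml of Affi-Gel 15, prepare 16 ml of gel, and book eight runs.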